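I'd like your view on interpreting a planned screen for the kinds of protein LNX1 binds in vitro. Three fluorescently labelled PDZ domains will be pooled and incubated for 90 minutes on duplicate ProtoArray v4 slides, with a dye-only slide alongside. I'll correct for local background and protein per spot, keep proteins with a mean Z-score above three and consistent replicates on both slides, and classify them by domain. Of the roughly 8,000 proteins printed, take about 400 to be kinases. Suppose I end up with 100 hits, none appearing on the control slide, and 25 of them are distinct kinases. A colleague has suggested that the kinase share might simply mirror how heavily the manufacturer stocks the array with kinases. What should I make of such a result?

We can put a number on your colleague's suggestion. Kinases make up 400 of 8,000 proteins, or 5%, so 100 hits drawn without preference should include about five, give or take two. We have 25, a fivefold enrichment with a chance probability far below one in a million. For stocking to explain that, about 2,000 of the printed proteins would have to be kinases. Using the array as our denominator already accounts for the manufacturer's choices.

Could kinase spots simply be brighter or more heavily loaded? That bias would have to raise their hit rate about sixfold over other proteins, from roughly 1% to 6%. We have corrected for protein per spot and local background, and none of the hits appears with dye alone, so a residual effect that large is unlikely.

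We should therefore read this as real enrichment of kinases among the proteins bound by the pooled LNX1 PDZ domains in vitro, and report 25% of hits against 5% of the array. It doesn't yet tell us which PDZ domain binds, whether it recognises the kinase domain or a C-terminal tail, or whether the interactions occur in cells. Testing the domains separately against several top kinases is the natural next step.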